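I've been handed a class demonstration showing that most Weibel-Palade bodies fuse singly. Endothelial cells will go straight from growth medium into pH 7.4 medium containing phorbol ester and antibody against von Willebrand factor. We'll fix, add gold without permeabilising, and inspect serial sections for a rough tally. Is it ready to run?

Staining of unfused stores is no concern, since antibody can't cross intact membranes. I pause instead over a probe binding cargo during live secretion, because probes can shift what they measure.

A large shift here needs a second obstacle to release. Actin disruption alone leaves fused granules open for minutes without attracting more partners, but with antibody, cumulative fusion reaches roughly half, probably because trapped cargo stalls clathrin-mediated retrieval.

Our cells get no such drug, and their pH lets the cargo unfurl. Under these conditions antibody adds little, certainly too little to overturn a rough majority. I'll run the plan as written, have students count gold-marked granules with and without membrane contacts, and expect roughly nine in ten to be single.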